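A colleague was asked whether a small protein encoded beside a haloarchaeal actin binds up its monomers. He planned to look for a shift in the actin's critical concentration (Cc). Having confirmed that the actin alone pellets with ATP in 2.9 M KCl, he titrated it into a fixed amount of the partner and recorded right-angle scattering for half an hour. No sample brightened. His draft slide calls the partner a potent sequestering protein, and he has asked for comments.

The slide credits the partner with suppressing a signal that may never have existed. Haloarchaeal actin can pellet with ATP while giving no measurable scattering unless a crowder is present.

He should first make actin alone visible. That means testing his highest concentration with 3 mM MgATP, with and without 17.6% PEG 8000. The recipe has support from just one protein, so he should adjust PEG until ATP responds clearly while ADP and protein-free controls stay quiet, with no KCl crystals.

He can then titrate actin with and without the partner at identical PEG and salt, including several points below the threshold. Tubes should stand for three hours at 37 °C before reading at 90° and 315 nm, with later spot checks for a plateau. After subtracting matched PEG blanks, he should fit each series to I = b + m·max(0, C − Cc), where C is total actin.

A higher apparent Cc with the partner would be consistent with sequestration. Since crowding can alter assembly, he should confirm any shift by pelleting without PEG.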